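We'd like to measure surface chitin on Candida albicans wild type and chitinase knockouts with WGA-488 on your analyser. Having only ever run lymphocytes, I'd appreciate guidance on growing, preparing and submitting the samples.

The main differences from lymphocytes are that yeast clump and that live C. albicans is normally handled at containment level 2. Knockouts lacking Cht3 form chains in YPD broth that sonication may not break, so prevent these during growth. Plan on bringing fixed, filtered samples, and confirm biosafety approval and the fixation method with us when booking.

If your set includes a cht3 null, grow every strain on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C for 24 hours, restreak for 14 hours and harvest straight into PBS, with no broth step. Separation isn't guaranteed, especially for other knockouts, so check for mostly single cells and budding pairs. Otherwise, dilute overnight cultures to OD600 0.1 to 0.2 in YPD and shake at 30°C for four to five hours. Avoid serum, 37°C and liquid Winge, which encourage hyphae. Grow three independent cultures per strain. Wash in PBS, fix in 4% formaldehyde for 30 minutes and wash twice, plating some the first time to confirm killing. Don't heat kill or use alcohol, as both can expose buried wall components.

Stain about two million cells in 100 µl PBS for 30 minutes in the dark. Start at 25 µg/ml WGA-488, titrating from 5 to 100 in a pilot. Leave out serum, since its glycoproteins bind WGA. Wash twice at about 3,000 g for three minutes and resuspend in 500 µl PBS. Sonicate all samples briefly and equally, check them under a microscope, and pass them through a 40 µm strainer just before running.

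Bring labelled tubes, cold and dark, with a sample list. Include unstained cells of every strain, a specificity control using WGA preincubated with chitin hydrolysate, and heat killed wild type as a positive control. Add a complemented strain if you have one.

For acquisition, use the 488 nm laser and FITC detector, a low flow rate, and log scatter, recording area, height and width. Collect at least 20,000 singlets at fixed settings and report median fluorescence, along with medium and growth phase. Chitin exposure may differ between plates and broth, so image log phase YPD cells too.

Attached daughters can pass both the strainer and the singlet gate, making knockouts look falsely bright, so check that singlet fractions are similar and compare strains at matched scatter. WGA also stains bud scars strongly, so image a little of each sample to see where the signal sits. If chains persist, microscopy is the better measurement. For total chitin, stain a parallel tube with calcofluor white, which needs a UV or violet laser.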